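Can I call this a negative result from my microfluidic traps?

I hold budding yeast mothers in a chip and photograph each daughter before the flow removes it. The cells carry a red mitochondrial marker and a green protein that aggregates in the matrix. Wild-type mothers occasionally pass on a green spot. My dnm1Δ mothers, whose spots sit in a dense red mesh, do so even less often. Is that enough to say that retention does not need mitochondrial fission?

Best answer: The dense mesh around your spots is what matters here. Without Dnm1, fusion continues unopposed and builds nets, where matrix aggregates collect. That can keep them in the mother well enough to hide, or even reverse, a defect caused by losing fission. It happens in a chip just as on a slide. Dividing by the red signal each daughter receives will not help, because aggregates are not spread evenly through the mitochondria.

Load dnm1Δ fzo1Δ as your real test, since it lacks fission but stays tubular. Add dnm1Δ mgm1Δ, whose tubules are thought to have a discontinuous matrix, to probe whatever clustering still occurs through the matrix. Run wild type alongside, with your present mutant as a shape control.

Remove DNM1 before either fusion gene, or the mitochondria will fragment and lose their DNA. Ideally, add an inducible reporter last. Film the red channel about every ten seconds to verify tubules that never divide.

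Flow in inducer for about 90 minutes to make several spots, then follow each mother for at least 90 more. Log spot number, mean distance from their centroid, and location in net or tubule. Score the fraction of daughters receiving any spot from roughly 150–300 mothers per strain, also comparing mothers with equal starting counts. To see whether diffusion could explain merging, compare t = x²/(2D) with the clustering time, where x is spot spacing and D is their diffusion coefficient relative to the mitochondrion.

If remodeling helps retention, expect slower clustering and more transmission in dnm1Δ fzo1Δ, and almost no clustering with the most transmission in dnm1Δ mgm1Δ. Both also lack fusion, and Mgm1 shapes cristae, so neither isolates fission. These expectations rest on one reporter in one background, so measure the effect in yours.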